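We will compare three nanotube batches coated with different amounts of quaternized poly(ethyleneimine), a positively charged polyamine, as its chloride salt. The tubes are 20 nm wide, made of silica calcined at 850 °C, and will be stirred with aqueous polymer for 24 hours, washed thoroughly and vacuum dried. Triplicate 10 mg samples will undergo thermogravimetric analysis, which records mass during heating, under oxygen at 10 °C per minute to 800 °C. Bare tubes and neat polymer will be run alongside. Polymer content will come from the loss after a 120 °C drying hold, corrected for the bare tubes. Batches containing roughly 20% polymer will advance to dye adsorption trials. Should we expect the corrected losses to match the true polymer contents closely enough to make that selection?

Calcination at 850 °C removes most surface hydroxyl groups from silica, but a day in aqueous polymer can restore some. These would leave as water above 120 °C and be counted as polymer, and untreated bare tubes would not fully correct for them. The size of the effect can be bounded. Walls 3 to 5 nm thick would give roughly 200 to 300 square metres per gram. Complete rehydroxylation, at about five groups per square nanometre, gives 1.7 to 2.5 millimoles per gram. Two groups release one water molecule, so the loss is about 1.5 to 2.3% of the silica mass. A true 20% loading would then read below about 22%, and partial rehydroxylation would give less.

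The chloride salt is hygroscopic and may retain a little water through the drying hold. Even if that water equalled 5% of the polymer mass, it would add only about one percentage point at the target loading. The neat polymer trace will also show whether drying and decomposition overlap appreciably.

Incomplete combustion would push the result the other way. Quaternary ammonium chlorides decompose to volatile products, including alkyl chlorides, amines and hydrogen chloride, and there is no metal counterion to leave a salt ash. A thin coating heated in oxygen to 800 °C should leave very little char. Even a residue of 5% of the polymer would cost only one point. Some silica may dissolve during coating, but the analysis measures the composition of the recovered solid, so this mainly affects yield. Finally, a 10 mg sample should lose about 2 mg, far above ordinary balance drift, and triplicates will show uneven coating.

The corrected losses are very likely to fall within about two or three percentage points of the true contents, and will probably be closer. That is adequate for selecting batches at roughly 20% polymer, so the measurements and selection can proceed as planned.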